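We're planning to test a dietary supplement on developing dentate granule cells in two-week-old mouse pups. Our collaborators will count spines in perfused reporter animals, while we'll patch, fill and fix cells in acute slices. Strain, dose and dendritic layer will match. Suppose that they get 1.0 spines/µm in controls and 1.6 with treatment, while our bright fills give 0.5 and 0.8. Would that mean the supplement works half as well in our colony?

Look at what happens to the cells before fixation: yours undergo a lengthy procedure alive, and theirs don't. Cells can respond to being cut out or loaded, so their final state partly reflects the procedure. Immunologists meet something similar in the membrane around the brain. Digesting it before stimulating its T cells reportedly leaves fewer survivors, perhaps because the first insult makes the second harder to bear.

For you, slicing or filling might strip a similar fraction of spines from both groups. That would halve the absolute gain without weakening the supplement at all. Your hypothetical ratio is 1.6 in both laboratories.

In immature adult-born granule cells, filled densities can run about 45% below perfused ones despite very bright labelling, while treatment ratios stay similar. Retraction is only a proposed cause, but the gains in sliced CA1 clearly can't be assumed elsewhere. For pups, treat the loss as a suspicion and test it. Perfuse some treated and control littermates from your own colony, using your collaborators' marker. If preparation explains the gap, densities should rise toward theirs while the ratio holds. Meanwhile, compare ratios between laboratories and keep the raw densities unpooled.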